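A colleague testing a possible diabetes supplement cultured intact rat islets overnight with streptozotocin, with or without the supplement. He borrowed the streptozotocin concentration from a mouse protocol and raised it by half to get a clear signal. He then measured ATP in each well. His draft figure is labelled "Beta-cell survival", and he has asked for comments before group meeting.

Most people would read ATP loss as beta-cell death, since streptozotocin enters through GLUT2. Yet in intact mouse islets, going from 1 to 1.5 mM for 16 hours can turn selective injury into near-total killing. ATP cannot distinguish these, and rat thresholds need their own measurement.

He should titrate, pool shed and dispersed cells, and run flow cytometry with fixable viability dye and insulin staining. Each type's survival is its living percentage of all cells, dead included, divided by the vehicle value. His label requires beta survival to fall while non-beta survival remains near one.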